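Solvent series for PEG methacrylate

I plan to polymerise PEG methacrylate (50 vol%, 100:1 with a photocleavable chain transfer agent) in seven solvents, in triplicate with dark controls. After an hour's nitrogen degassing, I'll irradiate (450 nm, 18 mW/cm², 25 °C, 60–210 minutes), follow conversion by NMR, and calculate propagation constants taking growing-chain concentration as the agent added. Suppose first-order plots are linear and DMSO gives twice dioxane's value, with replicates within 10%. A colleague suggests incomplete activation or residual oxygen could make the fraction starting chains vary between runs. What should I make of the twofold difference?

Each constant is a first-order slope divided by the same agent concentration, so erratic activation or oxygen loss would appear directly as scatter between runs. To explain your result, it would have to halve the radical concentration in every dioxane run, yet replicates agree within 10%. Gradual activation or consumption of oxygen would also tend to give a lag or upward curvature, and your plots are linear. The agent is roughly 10–20 mM, depending on monomer size, while oxygen after an hour of effective sparging should be in the micromolar range, far too little to remove half of it.

The twofold difference is therefore a real solvent effect: under these conditions, polymerisation runs about twice as fast in DMSO as in dioxane. Report the ratio with its replicate uncertainty, and call the values apparent propagation constants. As usual in this chemistry, most chains are dormant at any instant, so each value combines propagation with the small fraction of chains active in that solvent.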